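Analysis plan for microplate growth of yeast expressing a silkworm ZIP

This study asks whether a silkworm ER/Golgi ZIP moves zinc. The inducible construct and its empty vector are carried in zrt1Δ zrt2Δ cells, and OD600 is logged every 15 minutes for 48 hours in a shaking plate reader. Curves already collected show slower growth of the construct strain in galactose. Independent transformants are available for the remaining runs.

**Starting classification.** The slowdown will be entered as unresolved. Export from the secretory pathway may produce harmful cytosolic zinc levels despite defective uptake, so poor growth could reflect a working transporter.

**Primary comparison.** Both strains will be inoculated at equal density into galactose medium containing solvent or TPEN. This chelator is chosen because it enters cells, while EDTA acts mostly outside them. Dosing will begin at 20 µM, a starting point borrowed from agar, and will be reduced if vector growth suffers.

For each transformant, growth rate will be the slope of ln(blank-corrected OD600) against time during exponential growth. Rescue requires both of these conditions:

1. The vector-minus-ZIP difference in rate shrinks with TPEN.
2. The quantity rate(ZIP, TPEN) − rate(ZIP, solvent) is positive beyond replicate variation.

The second condition is essential, because curves also converge when only the control slows. True improvement favors cytosolic excess, as withholding zinc should not make a foreign protein less burdensome.

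**Secondary comparison.** Spare wells will receive 3 mM ZnCl₂, since smaller additions may show nothing. Further slowing will count only as corroboration, because two independent stresses could produce it. It will not be taken as evidence of surface expression. Faster growth will point toward organelle depletion.

**Zinc pools.** Induced cultures will be compared with vector for ZRT1 promoter-luciferase output, which drops when cytosolic zinc rises, and for alkaline phosphatase activity, which indirectly tracks secretory zinc. The latter will be read at 405 nm using p-nitrophenyl phosphate and equal lysate protein. Transport predicts decreases in both, although depletion need not be what restricts growth.

**Reporting.** Rescue alone will be called consistent with zinc transport into the cytosol, with agreeing secondary results adding confidence. If neither treatment has an effect, the classification stays unresolved. Because this approach has little precedent and TPEN is not zinc-specific, zinc add-back and a transport-dead construct will follow. Localization will not be inferred from growth.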